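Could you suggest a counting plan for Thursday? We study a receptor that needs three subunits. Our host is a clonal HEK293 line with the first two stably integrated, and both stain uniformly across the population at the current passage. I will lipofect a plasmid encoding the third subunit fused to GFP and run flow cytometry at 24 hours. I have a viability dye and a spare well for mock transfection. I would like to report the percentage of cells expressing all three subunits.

Most people would begin by counting the GFP-positive live cells, and for your experiment that is the right choice.

A single color becomes misleading when several plasmids are delivered transiently together. Cells then often express only part of the set, and each plasmid needs its own reporter. Your first two subunits are already expressed throughout the clone, as your staining shows. The only thing that depends on Thursday's transfection is the third subunit, and you see it directly through its GFP tag.

Treat the spare well with lipid alone, and harvest it alongside the transfected cells. Add the viability dye, exclude debris, doublets and dead cells, and set the GFP threshold using the mock sample. Apply ordinary compensation if the dye and GFP overlap. Divide the number of GFP-positive live singlets by the total number of live singlets, and multiply by 100.

Report that as the percentage expressing all three subunits, averaged over independent transfections. You need no additional reporters and no downward correction.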